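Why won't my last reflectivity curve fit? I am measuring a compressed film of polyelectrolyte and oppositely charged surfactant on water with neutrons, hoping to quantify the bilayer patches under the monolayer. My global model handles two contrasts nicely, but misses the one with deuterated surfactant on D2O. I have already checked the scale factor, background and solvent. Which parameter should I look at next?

Look at the amounts of bilayer and underlying polymer in that sample. Your global model forces them to match the other samples, but they may depend on isotopic composition. Substantial coverage in two contrasts can fit as zero in this one.

First simulate the awkward curve with both layers removed, keeping the polymer attached to the monolayer. Removing just the bilayer will do little, since deuterated surfactant is almost invisible against D2O.

Then refit everything with common thicknesses and common chain, headgroup and bound-polymer parameters, holding chains and headgroups at a 1:1 molar ratio. Let both extended volume fractions float for each curve, including to zero. Unless this is clearly better than your tied fit, keep the ties. Do this before bending the bound-polymer layer to rescue one dataset.

A zero only establishes that no extended structures were resolved. The mechanism is unproven, and inconsistent films or misplaced polymer in the model could also contribute. Repeat preparations and ellipsometry on every isotopic combination will help you tell.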